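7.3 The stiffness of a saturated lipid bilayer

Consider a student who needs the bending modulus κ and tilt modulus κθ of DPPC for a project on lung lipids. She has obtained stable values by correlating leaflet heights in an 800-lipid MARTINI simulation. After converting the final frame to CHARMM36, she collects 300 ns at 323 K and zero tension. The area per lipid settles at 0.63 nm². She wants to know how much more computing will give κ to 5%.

The force field has changed while the box has stayed the same. Two leaflets undulate together only below a decoupling wavevector qd, which is about 1.1 nm⁻¹ for MARTINI DPPC and 0.82 nm⁻¹ for CHARMM36. Because the required lipid count scales as 1/qd², this 25% drop nearly doubles the system needed. Extending her run would only refine the few usable points she already has.

She should first set the fitting window to q < 0.9qd, or 0.74 nm⁻¹. For N lipids of area a, the box side is L = √(Na/2), and the allowed wavevectors have magnitudes (2π/L)√(i² + j²) for integers i and j. Her box offers only 0.40 and 0.56 nm⁻¹ inside the window. Fitting three parameters requires at least four distinct nonzero magnitudes.

Next she should rebuild. About 1,500 lipids is the floor, and her precision target calls for at least 1,800, giving L ≈ 24 nm and four usable magnitudes. Long waves relax much more slowly than in MARTINI, so she should budget a microsecond or more and let the errors decide when to stop.

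She then Fourier transforms each leaflet's phosphorus surface, averages over frames to obtain C(q) = Re⟨h₊(q)h₋(q)*⟩, and fits

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

The last factor approximates decoupling to leading order. She must leave qd free, reset the window from its fitted value, and enlarge the box if too few magnitudes remain. This check matters because the size guidance rests on limited evidence for one lipid.

Finally, she estimates errors by comparing equal-magnitude wavevectors and varying the fitted range, expecting κθ and qd to compensate for each other. Reasonable values are κ ≈ 26 kT and κθ ≈ 60 mN/m. Matching her earlier values would not demonstrate convergence, since MARTINI runs roughly 10–15% higher in κ and about double in κθ.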